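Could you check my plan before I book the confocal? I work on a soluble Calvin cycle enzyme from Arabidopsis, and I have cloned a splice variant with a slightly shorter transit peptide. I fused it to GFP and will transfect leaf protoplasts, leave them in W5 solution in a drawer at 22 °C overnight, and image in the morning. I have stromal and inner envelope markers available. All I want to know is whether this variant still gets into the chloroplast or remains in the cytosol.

Overnight incubation in darkness is standard, and its weakness is that thylakoid membrane proteins can stall in the stroma after import. Those proteins call for a parallel plate in the light. Your enzyme is soluble, however, and you are asking only about import, which continues in darkness. The drawer is fine, so go ahead as planned.

Co-transfect the stromal marker, incubate for about 12 hours, and image GFP, marker and chlorophyll. GFP that coincides with the marker inside chloroplasts indicates import. GFP spread through the surrounding cytosol suggests that the shorter transit peptide works poorly.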